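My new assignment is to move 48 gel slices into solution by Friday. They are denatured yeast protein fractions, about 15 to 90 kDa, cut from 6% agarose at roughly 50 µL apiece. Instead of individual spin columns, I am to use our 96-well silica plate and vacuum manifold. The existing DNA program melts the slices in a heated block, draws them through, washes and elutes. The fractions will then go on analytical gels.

A plate still means hot iodide followed by silica, so I expect the same weak point as in a column. Protein goes on and then will not come off. Empty flow-through wells would give me false comfort.

My essential edit is to dispense reductant before the block heats. Spiking only the elution reservoir would be easier, but it would leave recovery poor, possibly because oxidized aggregates have already formed.

Per slice, I need 500 µL of 7.5 M NaI, 200 µL of 3.75 M NaCl and 7.5 mg of fresh DTT. That makes 5 M NaI, 1 M NaCl, about 1% DTT and an acceptable 0.4% agarose. A pH just under 5 should help the smallest fractions slightly. I will shorten heating to the time needed for dissolving, switch the wash to absolute ethanol, and use 0.1% SDS in 20 mM Tris, pH 8, for elution.

I have no evidence for this particular plate. A few wells with known loads, with and without DTT, will go first, and I will measure their bands against diluted input.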